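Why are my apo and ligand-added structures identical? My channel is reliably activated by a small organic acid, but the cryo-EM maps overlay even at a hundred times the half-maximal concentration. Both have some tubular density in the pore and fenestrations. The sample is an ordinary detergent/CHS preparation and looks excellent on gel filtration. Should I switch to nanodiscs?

Blaming the missing membrane is the usual move, but it overlooks a possible competitor that could follow your protein into nanodiscs. CHS is cholesteryl hemisuccinate. It builds up in micelles, and its succinate can fill carboxylate sites despite excess ligand, apparently keeping lipids stuck in the pore.

Make a batch without it, starting at solubilization, and recollect both conditions. Run focused classification in C1 on the pore and fenestrations, watching for classes that lose those tubes. This effect isn't established across channels, so go ahead with bilayers and voltage if nothing shifts.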